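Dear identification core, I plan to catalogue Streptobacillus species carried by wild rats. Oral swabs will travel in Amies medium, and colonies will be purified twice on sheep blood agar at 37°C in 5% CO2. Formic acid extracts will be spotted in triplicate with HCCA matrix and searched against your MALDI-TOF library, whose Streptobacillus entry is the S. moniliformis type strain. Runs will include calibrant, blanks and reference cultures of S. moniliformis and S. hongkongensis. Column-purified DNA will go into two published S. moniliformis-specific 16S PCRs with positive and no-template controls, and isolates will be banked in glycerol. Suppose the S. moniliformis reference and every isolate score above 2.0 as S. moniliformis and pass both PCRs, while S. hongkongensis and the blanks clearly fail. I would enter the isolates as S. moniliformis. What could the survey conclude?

Agreement between a protein fingerprint and two PCRs sounds persuasive, but I want to know whether a different species could pass all three. Mixed colonies are unlikely after two purifications, and the blanks and no-template controls argue against contamination. The calibrant and reference culture show that the instrument works. Transport and culture may lose some fastidious strains, which limits completeness but would not misname those recovered.

The library is a more serious concern. With only one Streptobacillus entry, it cannot offer a better match within the genus, so a close relative may score above 2.0 as S. moniliformis. Such relatives are realistic here, because S. notomytis and S. ratti occur in rats, particularly black rats. Their 16S sequences are also very similar to that of S. moniliformis, so primers described as specific may amplify them, especially if designed before those species were recognized. The two methods could therefore agree simply because both have too little resolution, though findings on whether close relatives pass them vary from lab to lab.

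Does the failure of S. hongkongensis reassure me? It does so only slightly, because that organism is considerably more distant from S. moniliformis than the rat-associated species are. Rejecting it shows that the tests exclude a distant relative, while leaving the difficult distinction untested. Every control could behave perfectly as the catalogue merged several species into one. Your isolates may well be S. moniliformis, especially if they come from brown rats, but species diversity is the very thing you are trying to measure.

I am confident that these results would support carriage of S. moniliformis or closely related streptobacilli, but I see a substantial risk in entering them under one species name. My one change would be to sequence a discriminating housekeeping gene, such as gyrB, from the DNA already extracted from each isolate, and compare it with the type strains of all described species. Isolates would stay recorded as Streptobacillus species until their sequences placed them clearly with a named one.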